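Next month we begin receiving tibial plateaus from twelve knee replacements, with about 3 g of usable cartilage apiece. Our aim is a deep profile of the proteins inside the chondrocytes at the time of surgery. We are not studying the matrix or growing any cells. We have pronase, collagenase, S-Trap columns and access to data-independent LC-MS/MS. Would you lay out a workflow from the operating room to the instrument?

The decisive step is to fix the cartilage lightly before digesting it. Living chondrocytes react to overnight isolation, shifting hundreds of proteins, a few by tenfold or more. Shorter digests with translation blockers still permit signaling and the loss of short-lived proteins. Lightly fixed tissue releases its cells and remains suitable for deep proteomics.

1. Dissect promptly and fix about 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C. Wash in PBS. Avoid 4% fixative, which may obstruct digestion and extraction.
2. Prepare high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin for both enzymes.
3. Incubate in 0.1% pronase for 1 hour at 37°C, followed by 0.1% type I collagenase overnight at 37°C with agitation.
4. Filter through a 100 µm strainer and spin at roughly 300 × g for 5 minutes. Wash away serum and enzymes thoroughly with PBS, snap-freeze, and keep at −80°C.
5. Lyse in 5% SDS with 50 mM triethylammonium bicarbonate, protease inhibitors and nuclease. Reduce, alkylate, acidify and load onto S-Traps. Digest with trypsin at 1:10 by weight for 2 hours at 47°C.
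6. Run data-independent acquisition, expecting about 7,000 quantifiable proteins.

Use your first several knees as a pilot. Fix half of each before digestion and half afterward, so that both see fixative. Apply paired tests to log2 intensities, requiring a 1.5-fold change and a Benjamini-Hochberg adjusted P below 0.05. The halves fixed first should keep BNIP3 and CDKN1C and contain much less HMOX1, NOS2 and MMP3. If not, look for delays or poor penetration, and mince more finely. Judge this by protein, since transcripts sometimes move the other way.

Report the profiles as approximating the native state. Direct comparisons with undigested proteomes and short, inhibitor-treated digests are lacking, and surface proteins may still be clipped.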